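A microscopist would naturally assume that a good actin stain stains any actin. Yet some probes developed for eukaryotes barely label the archaeon Lokiarchaeum, probably because they bind its divergent actin poorly. The cells look nearly empty of it.

Groundwater surveys often remove contaminant DNA using published lists. These come mainly from bacterial work, so contaminating archaea go unflagged and pass as residents. Both tools are trusted beyond the forms they were established on, and overlook something that is there.

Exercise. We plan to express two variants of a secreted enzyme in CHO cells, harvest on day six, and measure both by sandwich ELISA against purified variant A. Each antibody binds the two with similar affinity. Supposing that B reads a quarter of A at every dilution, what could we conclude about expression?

Solution. This assay is established on A, leaving B in the position of the archaea. B could be abundant and underdetected, so poor expression doesn't yet follow.

Unlike poor binding by a stain, this fault can escape affinity tests. A sandwich can misread a variant about fourfold despite matching affinities, possibly because capture alters the distant detection epitope. A constant bias also survives dilution.

Purify both variants from the same host and process, quantify them by A280, and run dilution series together in sample matrix. Read each harvest against its own variant, and investigate expression only if the gap remains.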